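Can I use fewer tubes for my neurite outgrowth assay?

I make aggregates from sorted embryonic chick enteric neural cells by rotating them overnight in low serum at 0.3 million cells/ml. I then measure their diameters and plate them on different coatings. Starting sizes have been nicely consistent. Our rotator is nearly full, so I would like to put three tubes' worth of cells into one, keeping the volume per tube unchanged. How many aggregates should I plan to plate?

Your consistent sizes probably arise because you work in a range where density barely affects diameter. For quail cells, that range ends around 0.5 million cells/ml, and denser suspensions make smaller aggregates even though growth is self-limiting. At 0.9 million, expect more aggregates than your three tubes gave together, each with fewer cells, which could confound outgrowth comparisons.

Evidence is limited, so test one concentrated chick tube first. Assuming equal incorporation and packing, multiply your old combined count by mean(old diameter³)/mean(new diameter³). If starting size must match, stay at 0.3 million.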